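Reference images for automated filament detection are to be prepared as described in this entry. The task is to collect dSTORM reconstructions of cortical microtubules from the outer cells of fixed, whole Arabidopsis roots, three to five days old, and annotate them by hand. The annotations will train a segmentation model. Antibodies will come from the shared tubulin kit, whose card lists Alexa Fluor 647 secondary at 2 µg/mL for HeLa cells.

The kit's concentration is meant for animal cells, and these specimens are whole roots. In such roots, too much fluorescent secondary raises background and worsens localization. Doses of 1-10 µg/mL can leave annotators no clear filaments, according to bench experience rather than side-by-side testing.

1. Use primary at 1.0 µg/mL and secondary at about 0.04 µg/mL. The secondary has the greater effect on precision, and thus on how accurately filaments can be outlined.
2. In the first session, also stain matched roots at 0.1 and 2 µg/mL, because outcomes differ from one lab to another.
3. Leave roots intact. Freeze shattering disrupts microtubules, and the model would learn the damage.
4. Set illumination just below the critical angle to reduce background. This does not replace dilution.
5. Compare localization precision and continuity before annotating. In practice, overly dilute labeling leaves gaps that could be marked as filament ends.
6. Collect the training set at the concentration giving the best precision with continuous filaments, which you should expect to be near 0.04 µg/mL.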